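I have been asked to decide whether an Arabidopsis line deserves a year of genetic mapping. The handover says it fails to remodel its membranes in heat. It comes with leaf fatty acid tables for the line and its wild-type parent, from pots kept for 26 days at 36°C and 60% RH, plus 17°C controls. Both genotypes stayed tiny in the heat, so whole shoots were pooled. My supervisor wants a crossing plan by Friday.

Even the parent stayed tiny, and the chamber was at only 60% humidity. Wild type can grow for about a month at 36°C when humidity is at least 80%. In drier air it tends to stall, probably because water loss exceeds uptake even from wet soil. These tables may therefore describe injured seedlings, and I could spend a year mapping a response to water stress. Friday's plan has to start with a repeat.

I will run the chamber hot with a logger at plant height and confirm that it stays at or above 80%. If it cannot, I will fit a humidifier or vented lids and measure the temperature again. That threshold has thin support, so a few parent plants go in first as a check.

Both genotypes will spend seven days at 17°C, under continuous light of 120–150 µmol m⁻² s⁻¹, before half move into uninterrupted humid heat. To match the controls, I will use VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), which converts °C and percent humidity into vapor pressure deficit in kPa. At 36°C and 80% it is about 1.2, so the 17°C chamber should run near 40%.

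After 25–30 days I will take expanded rosette leaves. I cannot hurry this with a five-day harvest, because the major 18-carbon changes take over a week. I will quantify methyl esters by gas chromatography, multiply each mol% by its number of double bonds, sum, and divide by 100. The parent should keep making leaves, and this index should drop from roughly 2.4 in the cool to 1.5 in the heat. If either genotype stalls, I will compare humidities at 36°C before interpreting it.

I will recommend mapping only if the parent behaves and the line still differs. Crosses will use cool-grown siblings, since plants at 36°C are sterile, and the scoring protocol will specify humidity alongside temperature.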